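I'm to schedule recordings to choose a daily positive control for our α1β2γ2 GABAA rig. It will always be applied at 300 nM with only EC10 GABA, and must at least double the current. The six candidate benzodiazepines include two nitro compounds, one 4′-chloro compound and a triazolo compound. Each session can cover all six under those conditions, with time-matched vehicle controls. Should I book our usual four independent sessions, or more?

Rundown could penalise whichever candidate comes last, but the time-matched controls let me correct for that.

I do notice that I'll be discarding compounds on a net response, in which a push and a pull can hide each other. The 4′-chloro candidate might potentiate through the classical site, inhibit elsewhere and look flat. If I meant to call it inactive, I'd need extra sessions for full curves with flumazenil.

But the net response is the very thing I'm selecting for. A compound whose actions cancel won't double the current in daily use, so it fails just as surely as one that never binds. Nothing revealed by flumazenil could change my choice. I'll book the usual four sessions, pick a candidate that reliably clears twofold, and list any that fall short as "below criterion at 300 nM".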